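Does passing one test of normality show that a treatment has left no mark? Rice seeds kept warm and dry for months can germinate perfectly, yet their RNA scores as less intact than that of dormant seeds, even after days of rehydration. Storage damage is probably involved. In general, an episode can be over, and the organism look well, while its consequences continue.

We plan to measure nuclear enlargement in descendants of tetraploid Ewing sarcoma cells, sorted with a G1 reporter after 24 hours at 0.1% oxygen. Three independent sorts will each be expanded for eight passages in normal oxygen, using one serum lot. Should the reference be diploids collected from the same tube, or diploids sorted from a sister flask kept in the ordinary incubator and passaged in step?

The same-tube option offers closely matched handling, but its claim to normality rests on a single property measured soon after a stress. Such a measurement says little about other changes that the cells carry forward. Diploid DNA content is as incomplete a reassurance as full germination.

There is one important difference. The seeds' change can be detected straight away, whereas exposed diploids initially have normal nuclei, so an early pilot would miss it. After six to ten passages, their nuclei resemble those of the tetraploids, possibly because cytokinesis fails late. The evidence comes from one line, but expect a size ratio near one, concealing most of the effect.

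Choose the sister flask. Sorting leaves the exposure's consequences in place, while never-hypoxic diploids hold their size. Divide each nuclear area by their median at the same passage, and report the proportion above their 95th percentile. Follow all fractions from the sort onwards, and recheck both size and ploidy at passage eight.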